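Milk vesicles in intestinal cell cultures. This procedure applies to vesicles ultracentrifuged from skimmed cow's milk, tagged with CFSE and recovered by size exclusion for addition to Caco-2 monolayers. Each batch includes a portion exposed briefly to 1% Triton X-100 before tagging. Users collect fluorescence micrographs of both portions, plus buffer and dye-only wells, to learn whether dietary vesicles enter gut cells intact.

1. Do not designate the Triton portion a blank in advance. Unlysed vesicles and protein particles, including casein, can bind CFSE and pass through the column together. Its signal may approach the untreated level while dye-only wells stay dark.

2. Estimate detergent per lipid as 10^11 × microliters of 1% Triton / number of particles. A ratio of two or three may be insufficient, so test more volume and time.

3. Count particles, measure fluorescence and take electron micrographs of both eluates. This step matters most, because dots in cells cannot reveal what carried the dye. Intact bilayers indicate failed lysis, whereas fluorescent particles without them favor aggregates and further purification.

4. Apply identical volumes from identical amounts of milk, alongside serial dilutions, so that a real decrease would show.

5. Measure area above the blank threshold, omitting large autofluorescent debris. Express dye-corrected treated signal as a percentage of dye-corrected untreated signal, with a confidence interval across batches.

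6. Describe persistent signal as CFSE-labeled material associated with cells, since its carrier remains unidentified. Direct evidence for this behavior is limited to tumor vesicles, so check each milk preparation.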